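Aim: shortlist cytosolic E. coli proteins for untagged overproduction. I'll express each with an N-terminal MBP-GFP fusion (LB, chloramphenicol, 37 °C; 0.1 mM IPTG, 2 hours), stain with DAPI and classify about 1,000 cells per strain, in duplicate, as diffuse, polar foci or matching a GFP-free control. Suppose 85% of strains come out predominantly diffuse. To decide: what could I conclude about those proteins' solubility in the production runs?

The component doing the most besides its intended job is MBP. It is a powerful solubility enhancer, and at the N-terminus it folds before your protein emerges from the ribosome. It can keep aggregation-prone or even misfolded passengers dispersed, while the upstream GFP can fluoresce regardless of their folding. Such rescue is common enough to account for a substantial share of your 85%. The tag also supplies its own translation start, so untagged expression levels may differ considerably.

Induction matters too. Two hours at 0.1 mM IPTG may accumulate less protein than a production run, and diffuse fluorescence can include small aggregates below optical resolution. By comparison, DAPI added afterwards and chloramphenicol in a resistant strain are unlikely to alter many classifications.

You could conclude that 85% of the fusions form no prominent foci under these conditions, but you could not infer that those proteins will be soluble untagged. Expect a lower success rate, by an amount this screen cannot tell you. Foci despite MBP are a useful reason to deprioritise a protein. Build the final shortlist by expressing candidates untagged under production conditions and comparing supernatant and pellet by SDS-PAGE.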